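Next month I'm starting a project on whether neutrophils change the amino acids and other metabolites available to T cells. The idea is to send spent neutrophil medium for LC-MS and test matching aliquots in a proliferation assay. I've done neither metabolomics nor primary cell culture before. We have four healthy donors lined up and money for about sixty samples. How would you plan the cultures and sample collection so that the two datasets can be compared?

Split each supernatant at harvest so that both assays measure the same material. Meet the LC-MS facility first about a targeted amino acid and polar metabolite panel, and practise the cultures with an experienced colleague.

1. Use one batch of RPMI with 10% dialysed FBS throughout. Its high arginine can hide depletion effects, so consider arginine-free RPMI supplemented to 100 µM.
2. Isolate neutrophils by negative magnetic selection within two hours of collection. Culture at 2 million/mL, untreated, with 100 nM fMLP or with 1 mM nor-NOHA (an arginase inhibitor), recording purity and final viability.
3. Harvest at 4, 24 and 72 hours, giving 36 samples, and bank duplicate wells. Early medium from untreated neutrophils can boost proliferation through an unidentified small factor, whereas arginase needs two to three days to deplete arginine and suppress it. Timing may vary, so pilot it. Run matching cell-free wells with each donor and submit one per treatment and time, adding nine. Keep 15 for the pilot, fresh medium and pooled quality controls.
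4. Spin at 300 g, then respin cold at 2,000 g. Immediately freeze 100 µL for LC-MS and 1 mL for proliferation at -80°C, since released enzymes keep working. Submit one randomised batch.
5. Test 50% and 75% supernatant on CellTrace-labelled T cells from one frozen donor with CD3/CD28 beads for four days, including unstimulated controls.

Express both datasets relative to the matching cell-free medium, remembering that fresh medium replenishes nutrients. Look for metabolites gained too, and recheck any boost in complete serum, since neutrophils may replace something dialysis removed. With four donors, correlations are exploratory, so save aliquots to test whether adding back a depleted metabolite restores proliferation.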